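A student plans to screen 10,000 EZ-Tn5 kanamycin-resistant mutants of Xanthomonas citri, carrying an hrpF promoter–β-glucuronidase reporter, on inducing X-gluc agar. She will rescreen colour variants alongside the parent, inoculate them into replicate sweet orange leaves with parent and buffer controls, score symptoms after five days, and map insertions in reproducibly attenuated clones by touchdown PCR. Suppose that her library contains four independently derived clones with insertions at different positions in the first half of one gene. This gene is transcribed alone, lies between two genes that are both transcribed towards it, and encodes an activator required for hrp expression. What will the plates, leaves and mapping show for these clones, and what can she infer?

Let's follow one of these bacteria. An insertion in the first half of the gene will very probably leave it without a working activator. Any protein inherited from the parent is diluted away as it forms a colony. On inducing agar it meets the conditions that normally switch on hrp genes, but cannot activate the hrpF promoter. It still grows, because it doesn't need type III secretion on a plate, and makes little glucuronidase.

Now we pick it, grow it up and put it into a leaf. The parent may switch its hrp genes off in rich medium, but induces them again in the apoplast and starts delivering effectors. Our mutant carries its defect through every transfer, so it cannot deliver the effectors that drive canker. Five days should allow early symptoms from a normal infiltration dose, and the parent control confirms that timing.

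Could the transposon be causing this some other way? We have no downstream gene in the same transcript to silence. Both neighbours point towards our gene, so insertions within it leave their promoters and coding regions intact. Antisense transcription from the transposon is conceivable, but would have to disable a neighbour from four different positions and happen to mimic loss of an hrp activator. A secondary mutation could explain one clone, but four independent clones acquiring the same phenotype that way is very unlikely.

We therefore expect all four to be white or pale, apart from their normal yellow pigment, beside the blue parent, and to remain so on rescreening. Their inoculation sites should show little or no canker, resembling buffer, while the parent produces water-soaking and early raised lesions. Touchdown PCR and sequencing should give four distinct junctions in the same gene. She can reasonably infer that this gene is needed for hrpF expression and normal virulence. Complementation would add formal confirmation, while showing direct binding to the hrpF promoter would need a separate experiment.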